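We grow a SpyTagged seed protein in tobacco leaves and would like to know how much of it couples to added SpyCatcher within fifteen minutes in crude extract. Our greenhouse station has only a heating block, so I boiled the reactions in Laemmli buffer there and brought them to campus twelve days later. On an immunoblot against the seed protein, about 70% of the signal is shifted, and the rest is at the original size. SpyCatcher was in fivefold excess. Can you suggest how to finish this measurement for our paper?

Treat 70% as an upper bound and repeat the timed reaction beside a gel tank. Your boiled tubes held both unreacted partners, which may have kept joining during those twelve days, possibly as SpyCatcher refolded. The evidence is sparse, so no correction is reliable. Bring extract to campus and add SpyCatcher once the gel is ready. After fifteen minutes, add Laemmli buffer, heat at 95 °C for five minutes, and run immediately. Before relying on transported samples, check that an aliquot held for twelve days matches its freshly run counterpart.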